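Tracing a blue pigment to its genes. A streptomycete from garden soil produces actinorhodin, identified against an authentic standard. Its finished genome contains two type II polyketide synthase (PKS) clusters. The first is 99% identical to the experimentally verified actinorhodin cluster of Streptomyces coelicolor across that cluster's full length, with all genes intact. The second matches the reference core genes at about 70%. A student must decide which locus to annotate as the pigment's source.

Annotate the first cluster as the source. The best match is the right choice here.

Rankings can mislead when several candidates resemble a reference only moderately, especially if that reference consists of a few putatively assigned core genes. Those genes reflect ancestry more than the finished product. The producer can then score lower on all of them and lack a database hit to any structural relative. In that situation, a weaker match containing a complete minimal PKS and the genes for the distinctive decorations becomes the first candidate for the whole molecule. Evidence for that approach is limited and laboratories report mixed results, so check any such assignment by knockout.

This student, however, has near identity across an entire cluster whose product was established experimentally. The match already includes the tailoring genes, and nothing favors the second locus.

Record the reference accession, identity and alignment coverage, and state that the assignment rests on homology. If direct proof in this isolate is needed, inactivate the first cluster's ketosynthase, confirm loss of actinorhodin, and restore production by complementation.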